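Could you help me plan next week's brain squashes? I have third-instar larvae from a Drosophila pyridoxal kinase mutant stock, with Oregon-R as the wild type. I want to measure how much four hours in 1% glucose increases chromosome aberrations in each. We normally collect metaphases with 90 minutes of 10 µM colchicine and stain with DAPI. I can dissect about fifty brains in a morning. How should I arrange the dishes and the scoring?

Glucose makes about 40% of the mitotic cells in these mutant brains retain their spindles under your usual colchicine treatment. Wild-type cells and mutant cells without added sugar lose theirs, so a shared protocol gives unequal arrest. Some resistant cells move into anaphase, which may cost you scorable figures.

Put 1.7 mM tyrosine in the medium from the start, and expect it to cut the resistance by about half. Although 1 mM pyridoxal phosphate helps arrest to a similar degree, it suppresses the breaks you want to count, so save it for a rescue dish. More colchicine or a longer exposure has not been tested.

On the morning of dissection, dissolve tyrosine directly in warm 0.7% NaCl, because it is poorly soluble. Let the saline cool before adding fetal bovine serum. The finished medium should contain 0.31 mg/mL tyrosine and 10% serum.

Lay out four 2 mL dishes of this medium, giving each genotype one with 1% glucose and one without. Add a fifth for mutants in glucose without tyrosine. Tyrosine appears to leave breakage alone, but the evidence is slim and covers a single allele, so this dish checks your stock.

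Hold the brains at 25°C. After 2.5 hours, bring each dish to 10 µM colchicine without changing the medium. At four hours, give the hypotonic treatment, fix, squash and stain.

Score at least eight brains per group, aiming for 800 metaphases in each group. Express each brain as 100 × aberrations / metaphases. Should shattered chromosomes make that impossible, switch all groups to the percentage of cells with aberrations.

Finally, record any anaphases, and immunostain extra brains from matching incubations for tubulin. Divide mitotic cells with spindles by all mitotic cells examined. Even with tyrosine, expect around one in five in the glucose-treated mutants.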